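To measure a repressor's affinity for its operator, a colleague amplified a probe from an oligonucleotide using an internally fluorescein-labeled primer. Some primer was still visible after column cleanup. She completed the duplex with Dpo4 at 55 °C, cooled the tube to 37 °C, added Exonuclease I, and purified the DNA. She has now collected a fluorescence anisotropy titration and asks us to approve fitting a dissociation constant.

Hold the fit until the probe is checked. Dpo4 stays active at 37 °C and may have extended leftover primers into nuclease-resistant dimers, whose fluorescence would contribute to the anisotropy. Evidence for this side reaction is qualitative, so look for bands between primer and probe on native and denaturing gels. If they appear, gel-purify or remake the probe, then repeat the titration. When remaking it, remove Dpo4 and dNTPs on a column immediately after bypass, restore magnesium-containing buffer, and only then digest. Reserve direct addition for PCRs that leave no detectable primer.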